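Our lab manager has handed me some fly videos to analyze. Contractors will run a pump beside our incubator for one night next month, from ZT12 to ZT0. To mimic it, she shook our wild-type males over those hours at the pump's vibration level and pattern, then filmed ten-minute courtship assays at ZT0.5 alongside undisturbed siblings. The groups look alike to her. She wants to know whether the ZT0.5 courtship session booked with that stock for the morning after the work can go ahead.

The main thing is to compare her shaken and undisturbed males directly, on the schedule she has already used, and see whether any difference is big enough to matter.

I do recall when an overnight null misleads. If someone wants to know whether sleep loss affects male courtship in general, ZT12-ZT0 is a weak challenge. It leaves courtship about normal, although a window shifted to ZT16-ZT4 lowers it and 16 hours impairs it severely. For that question I would extend the window, then deliver equal total shaking over fewer hours with the same end time to check for mechanical stress.

But the pump runs from ZT12 to ZT0, and our session is at ZT0.5. Her test reproduces the very exposure we care about. A longer window would describe a disturbance these flies won't get. Nor do I need a matched shaking group or rebound recordings, since our decision would be the same whether any harm came from tiredness or from jostling.

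So I'll do the ordinary analysis.

1. I'll agree with her beforehand on how large a drop would spoil the session.
2. I'll hide the group labels and score each male's courtship index as time spent courting divided by time observed.
3. I'll confirm that both groups had the same ages, chambers and kind of female, and apply the same exclusion rules to each.
4. I'll plot the individual scores and estimate the difference between groups with a 95% confidence interval, accounting for separate runs if there were any.
5. If the interval excludes the drop we agreed on, I'll tell her to keep the booking. If it is too wide to decide, we'll add males on the same schedule.

Assuming the scores bear out her impression, my note will say that this vibration, over this one night, makes no practical difference to courtship at ZT0.5 in our stock.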